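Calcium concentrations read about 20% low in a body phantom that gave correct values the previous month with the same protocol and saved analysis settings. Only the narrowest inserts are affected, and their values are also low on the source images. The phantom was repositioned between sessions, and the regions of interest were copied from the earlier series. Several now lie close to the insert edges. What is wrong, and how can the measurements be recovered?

The copied regions are almost certainly off centre after repositioning, so they include partial volume at the insert edges. Narrow inserts have the least margin. You can probably recover the values without rescanning.

1. Redraw each region on the current source images, centred and covering about half the insert diameter.
2. Use slices away from the insert ends, reformatting perpendicular to the inserts if the phantom was tilted.
3. Apply these regions to the calcium maps with unchanged analysis settings. Agreement with last month's HU and concentrations confirms the cause.

If values stay low, reconstruct thinner slices with a smaller field of view and the same kernel, or realign and rescan if the raw data are gone. Avoid applying a blanket 20% correction, since the error differs between inserts. In future, recentre copied regions before measuring.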